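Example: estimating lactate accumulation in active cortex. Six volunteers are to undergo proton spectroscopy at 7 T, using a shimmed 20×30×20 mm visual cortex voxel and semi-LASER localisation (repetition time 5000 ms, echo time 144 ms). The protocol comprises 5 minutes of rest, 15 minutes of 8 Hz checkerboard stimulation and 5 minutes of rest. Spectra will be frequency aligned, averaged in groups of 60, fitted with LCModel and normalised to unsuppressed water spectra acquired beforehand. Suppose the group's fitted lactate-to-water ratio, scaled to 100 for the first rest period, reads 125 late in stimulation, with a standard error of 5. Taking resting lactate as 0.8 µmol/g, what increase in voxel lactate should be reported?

The direct conversion is 25% of 0.8 µmol/g, or 0.20 µmol/g. It holds provided that the fitted signal per unit of lactate stays approximately constant between rest and stimulation.

Increased blood oxygenation could disturb this by narrowing the lines, and a water reference acquired beforehand cannot cancel the effect. However, narrowing at 7 T is typically around 0.5 Hz on lines roughly 10 Hz wide. It mainly changes peak height, whereas LCModel estimates area while fitting the lineshape. Residual bias, including any small change in true T2, is likely to be a few percent at most. Even a 3% bias would amount to only about 0.02 µmol/g, less than the standard error and far short of the observed rise.

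Overlap from lipids and macromolecules near 1.3 ppm is another possible concern. At 144 ms, these short-T2 signals have largely decayed and the lactate doublet is inverted, making it easier to distinguish. The broadband refocusing pulses of semi-LASER also limit signal cancellation from chemical shift displacement, and any fixed loss divides out of the stimulation-to-rest ratio.

The reported increase should be about 0.20 ± 0.04 µmol/g (standard error), or 25 ± 5%, taking voxel lactate from 0.8 to about 1.0 µmol/g. This is an average over the voxel and a five-minute block, and its absolute size depends on the assumed resting concentration. Broadening the stimulation spectra to match resting linewidths is a reasonable refinement, but should change the result little.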